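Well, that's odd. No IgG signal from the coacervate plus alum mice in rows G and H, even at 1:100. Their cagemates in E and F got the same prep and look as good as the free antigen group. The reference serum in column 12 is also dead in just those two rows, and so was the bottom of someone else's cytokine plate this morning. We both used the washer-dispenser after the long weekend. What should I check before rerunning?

Check the washer-dispenser manifold first, especially the channels serving rows G and H. Salt or protein probably dried in them over the long weekend. The dead reference serum and the other person's plate both point to the instrument, so those mice shouldn't be scored as nonresponders.

Prime with warm deionised water, then dispense 100 µL of dyed buffer per well into a spare plate and read the absorbance. Empty or low wells in G and H mean blocked dispense pins, trapped air or pinched tubing, which would kill the signal if the machine delivered coating antigen, conjugate or substrate. Next, aspirate a uniformly filled plate. Liquid left in those rows means blocked aspiration pins, leaving wash buffer to dilute each reagent. Test the washing and reagent lines separately if they are independent, and check that the manifold is level and isn't scraping the wells.

Clear any blocked pins with the maker's stylus, soak or sonicate the manifold as the manual allows, and repeat the dye test until G and H match the other rows to within about 5 to 10 percent. Reseat or replace the dispensing cassette if it has one. If the volumes were right all along, ask whether bleach or azide was left in the lines, since both inhibit HRP, and flush thoroughly.

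Before using more sample, run reference serum down one full coated column and confirm that all eight wells agree. If they don't, or you can't wait, add reagents with a multichannel and wash by hand, four times with 300 µL of PBS with 0.05% Tween 20.

Rerun the G and H sera on a freshly coated plate with your usual dilution series, placing them in different rows alongside the reference and one serum from E or F to link the runs. Tell the cytokine plate's owner and anyone else who has used the machine since the weekend, and add a water rinse to the shutdown routine.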